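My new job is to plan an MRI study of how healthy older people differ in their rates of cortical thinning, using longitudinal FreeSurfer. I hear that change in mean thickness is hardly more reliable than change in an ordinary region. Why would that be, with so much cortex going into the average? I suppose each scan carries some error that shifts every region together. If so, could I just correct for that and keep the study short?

I can take the effect itself as given. Mean thickness tracks individual change about as reliably as a typical region, or slightly better.

My explanation is less secure. Scan-wide errors could be responsible, but a likely alternative is that averaging shrinks the real differences between people's slopes along with the noise. If people thin fastest in different places, their averages could end up looking alike. With the cause unsettled, I can't stake a short study on a correction aimed at one candidate.

What I can count on is time. Across structural measures, reliability runs at roughly 0.25 with two years of follow-up, 0.5 with four, 0.7 with six and 0.8 with eight. Squeezing in another evenly spaced visit adds only about 0.02. I also need to keep the longitudinal stream, which is worth about 0.25 over processing each scan separately.

Regional rankings travel badly between datasets, so I'll work out figures for my own shortlist.

First, I'll list the measures that fit the biology we care about.

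Second, I'll pool comparable cohorts and keep people with at least four scans spanning more than four years. The variance of their slopes in percent per year, adjusted for age, sex, cohort and scanner, gives me S. Leftover noise will push that up somewhat, and selective dropout can pull it down.

Third, I'll find rescans taken on separate days and halve the variance of their percentage differences to get E.

Fourth, for each possible schedule I'll sum the squared deviations of the scan times, in years, from their mean to get T. Assuming linear change and independent errors, reliability is S/(S + E/T).

I'll propose scans every two years for eight years, with six as the fallback, and make mean thickness the primary outcome only if our question concerns the whole cortex.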